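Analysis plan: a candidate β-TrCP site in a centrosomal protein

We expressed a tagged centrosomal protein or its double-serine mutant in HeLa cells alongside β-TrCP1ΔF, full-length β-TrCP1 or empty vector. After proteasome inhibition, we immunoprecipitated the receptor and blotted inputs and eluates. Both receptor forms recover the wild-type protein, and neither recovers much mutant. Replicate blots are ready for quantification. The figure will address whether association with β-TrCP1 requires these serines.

A hasty reading of the eluates could mistake poor expression of the mutant for poor binding, so we will correct for input and receptor recovery.

These constructs cause a deeper problem when used to argue that a downstream function needs the ligase. The mutation removes a docking site and ΔF occupies it, so either might stop that function by keeping away some other protein. Here the measured outcome is association with β-TrCP1 itself. ΔF serves as bait, and no conclusion rests on its inhibiting anything. Standard co-immunoprecipitation analysis therefore answers the question, without depletion or knockout.

1. We will quantify unsaturated exposures and subtract local background from each band.
2. We will inspect the inputs to confirm that both versions of the centrosomal protein are soluble and comparably expressed.
3. We will subtract the matching empty-vector eluate signal to account for sticking to the beads.
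4. We will calculate recovery as the corrected eluate signal divided by its input signal, then divide by the amount of receptor precipitated.
5. Within each replicate, we will divide mutant recovery by wild-type recovery, keeping the two baits separate.
6. We will plot every replicate and report the average ratio with a confidence interval, treating independent transfections as the experimental units.

A ratio near zero will support the statement that association with β-TrCP1 requires the serines. An intermediate ratio will mean that they contribute, and a ratio near one will mean that they are dispensable in this assay. We will use the word "association" because recovery from lysate does not establish direct contact.

Whether such motifs act through the ligase is a separate matter, on which the evidence is narrow and inconsistent. Anyone later making that claim should check it in their own cells by deleting both paralogs and restoring the receptor. The present figure can proceed with the existing blots.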